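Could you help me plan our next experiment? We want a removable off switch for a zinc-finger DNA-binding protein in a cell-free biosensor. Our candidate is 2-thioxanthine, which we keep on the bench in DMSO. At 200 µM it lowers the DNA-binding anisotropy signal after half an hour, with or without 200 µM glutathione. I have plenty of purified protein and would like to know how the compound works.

What stands out is a thione stored in DMSO, where it can form a disulfide capable of oxidising zinc-bound cysteines. Your switch may be damaging the protein. Matching glutathione to compound could leave half or more of the reaction rate, so your endpoint cannot exclude this. The chemistry is known from only a few glycosylases and needs testing in your protein.

First, look for the disulfide by LC-MS, and prepare fresh reduced compound without DMSO for comparison.

Second, add each preparation at 200 µM to 5 µM protein and 100 µM of the zinc dye PAR, leaving out EDTA. Collect absorbance at 500 nm for an hour, with vehicle and protein-free blanks. Convert to zinc using standards containing compound, and fit A(1 − exp(−kt)).

Third, see how k changes with 200 µM glutathione and, separately, 1 mM TCEP. Measure anisotropy in parallel.

If zinc and binding disappear together and TCEP protects, seek disulfides by non-reducing mass spectrometry. Pursue the removable switch if zinc stays bound, mass is unaltered and dilution restores binding.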